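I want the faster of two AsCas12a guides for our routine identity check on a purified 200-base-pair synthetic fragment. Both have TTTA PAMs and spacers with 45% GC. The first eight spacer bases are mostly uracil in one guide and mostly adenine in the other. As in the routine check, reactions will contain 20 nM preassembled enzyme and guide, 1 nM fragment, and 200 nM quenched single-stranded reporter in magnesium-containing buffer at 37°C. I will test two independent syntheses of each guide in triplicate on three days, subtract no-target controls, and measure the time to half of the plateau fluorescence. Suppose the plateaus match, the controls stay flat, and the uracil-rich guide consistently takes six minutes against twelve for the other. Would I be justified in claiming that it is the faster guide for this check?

Time to half of the plateau can flatter a reaction that stops early, since a lower plateau is easier to reach. Here the plateaus match, so both guides are being timed to the same amount of fluorescence. The flat no-target controls also rule out appreciable reporter cleavage by a contaminating nuclease or by enzyme activated without the fragment. The six-minute gap therefore reflects how quickly each reaction produces a target-dependent signal.

A poor RNA preparation could make a good guide look slow, through truncation or an incorrect concentration. Two independent syntheses of each make that an unlikely explanation, and agreement across triplicates on three days argues against a pipetting or temperature accident. Preassembly reduces any delay from guide loading, and the enzyme complex is in twentyfold excess over target. A consistent twofold difference is also much larger than the few seconds of uncertainty involved in starting a reaction.

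The sequences leave the cause open. Those first eight bases cover the seed, where pairing with the target begins, and uracil-rich and adenine-rich RNAs form hybrids of different stability even at equal GC content. The guides may also fold differently, meet different flanking sequences, or activate reporter cleavage to different degrees. My measurement combines target recognition with subsequent reporter turnover, so I could not say which step is faster, or that uracil-rich seeds are generally better. Yet any of these causes would be a real property of the guide and target that I intend to use.

Could the ranking reverse in practice? It might with much less target or with abundant competing DNA, but my routine check uses this purified fragment at these concentrations, in this buffer and at this temperature. I have no change of conditions to extrapolate across.

I would be justified, with high confidence, in calling the uracil-rich guide faster for this check. I will adopt it without further experiments and report that it reaches half-maximal signal in six minutes, compared with twelve, under the routine conditions.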